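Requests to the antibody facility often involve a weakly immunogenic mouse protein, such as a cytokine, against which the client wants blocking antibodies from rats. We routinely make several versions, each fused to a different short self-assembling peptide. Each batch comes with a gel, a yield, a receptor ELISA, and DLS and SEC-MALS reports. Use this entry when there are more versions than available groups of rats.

The customary shortcut is to advance only versions that show particles, but it can throw away strong immunogens. A fusion may appear monomeric in both reports and still induce considerably more blocking antibody than unfused protein.

1. Reject batches that are impure, precipitate, yield too little or have lost native binding, because these faults compromise immunization.

2. Log size without imposing a threshold, and save monomer peaks. This step matters most, since a discarded construct never gets to prove itself. Require assembly only if the client needs a defined particle or an epitope formed by oligomerization.

3. Check for avidity, which may expose association that sizing misses. Pass fusion and unfused protein separately over a receptor-coated SPR chip at 200 nM for two minutes, then record dissociation for fifteen. Graph ln(R/R0) against time, where R is the response and R0 its value as dissociation starts. The slope is −koff for simple binding. Collect about six replicates to distinguish small shifts from noise. Treat a flatter slope or stronger ELISA signal as a bonus only.

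4. If spare animals are approved, inject comparably dye-labeled fusion into one hind footpad and unfused protein into the other, so each rat is its own control. Image both popliteal nodes for at least 72 hours, because a fusion that is dimmer on day one can be brighter on day three.

5. Assign groups using these clues, earlier evidence of peptide assembly and variety of peptide type, always including apparent monomers. Settle ties in favor of small or shielded scaffolds, since large cages attract antibodies to themselves.

6. Immunize alongside unfused protein with the same boundaries, dose and adjuvant, so that gains can be attributed to the fusion. Judge by neutralization, antigen titers and anti-scaffold titers.

7. Compare outcomes with every screening measurement. The supporting evidence is narrow and comes from mice, and neither dissociation nor retention is a proven predictor, so our own records must show whether they help in rats.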